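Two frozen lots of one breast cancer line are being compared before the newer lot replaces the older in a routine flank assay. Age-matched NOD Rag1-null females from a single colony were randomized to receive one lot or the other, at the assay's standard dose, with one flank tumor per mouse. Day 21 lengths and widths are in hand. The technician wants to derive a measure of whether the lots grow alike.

Compare mean log volumes between lots directly, using volume = length × width²/2. Growth is multiplicative, so log volume is a sum of lot, host, site and interaction terms, plus noise.

A second site is needed when testing host differences, because either flank or fat pad can conceal them. Here every mouse shares one background and genotype, so the host and host-by-site terms cancel on subtraction. What remains is the lot difference in the flank assay.

Exponentiate that difference and its confidence limits. Accept the new lot if the interval lies within your preset tolerance.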